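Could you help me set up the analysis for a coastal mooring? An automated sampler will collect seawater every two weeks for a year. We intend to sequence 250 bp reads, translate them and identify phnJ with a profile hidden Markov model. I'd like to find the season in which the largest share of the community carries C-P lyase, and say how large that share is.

Add profiles for phnI and phnM before you start. With 100–125 bp ocean reads searched by DIAMOND, phnJ often gives about tenfold the surface abundance of its obligate partner phnI, and can show the reverse depth trend, despite careful curation. Your longer reads and profile searches might give agreement, the same gap or a different outlier, so use this plan to find out.

1. Count all three genes on every sampling date.
2. For each, compute hits ÷ gene length ÷ average copies per carrier genome.
3. Divide by the mean length-corrected count of recA, atpD, tufA, gyrB and hsp70, obtained with the same search method.
4. Assign the recovered reads to taxa by their best reference hits.
5. Overlay the three annual curves, comparing height, peak timing and contributing lineages.

Judge your two questions separately, since the curves could peak together at very different heights. Name a peak season if all three support it, and give one percentage if their levels also match. For anything disputed, publish each gene's result and leave that question open.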